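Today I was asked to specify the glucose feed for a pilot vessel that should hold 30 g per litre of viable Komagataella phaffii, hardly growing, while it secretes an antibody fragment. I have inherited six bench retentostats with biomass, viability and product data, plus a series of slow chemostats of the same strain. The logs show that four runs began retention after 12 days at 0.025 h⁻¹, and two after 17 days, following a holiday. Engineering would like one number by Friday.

Near zero growth, my feed figure depends heavily on maintenance. I could average all six runs, since all passed five volume changes and five extra days add only about four generations. But medium washout and a low chance of mutant takeover do not show that cells will adapt alike. Around a week longer in a slow chemostat can nearly double this yeast's later maintenance and reduce its viability. An average could overfeed a promptly switched culture and underfeed a delayed one.

First I will separate the runs. Dilution rate times hours gives 7.2 volume changes for four of them and 10.2 for the other two.

Next I will fit each biomass curve with qS = μ/YXS + mS + qP/YPS. Uptake qS and production qP are per viable biomass, μ is growth rate, mS is maintenance, and the Y terms are maximum biomass and product yields. I must include death, because my dry weights contain retained dead cells.

For a cross-check, I will regress qS − qP/YPS against μ across the chemostat series, three neighbouring dilution rates at a time, and predict the runs from where the parameters settle. Ignoring production and death, the plateau is glucose supply per litre per hour divided by mS. If a run falls short, I will examine its duration, filter and feed.

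Then I will calculate the pilot supply as 30 × qS grams per litre per hour, using the 12-day parameters, the expected production rate and enough growth to replace dying cells.

That number needs a schedule attached. I will specify confirmed steady state, earliest and latest switch times close to seven volume changes, and inoculation counted backward from filter availability. Any equipment delay should postpone inoculation.

The evidence for this effect is narrow and gives no safe cutoff. If engineering wants more slack, I will ask for replicated runs at both ends of their proposed window.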